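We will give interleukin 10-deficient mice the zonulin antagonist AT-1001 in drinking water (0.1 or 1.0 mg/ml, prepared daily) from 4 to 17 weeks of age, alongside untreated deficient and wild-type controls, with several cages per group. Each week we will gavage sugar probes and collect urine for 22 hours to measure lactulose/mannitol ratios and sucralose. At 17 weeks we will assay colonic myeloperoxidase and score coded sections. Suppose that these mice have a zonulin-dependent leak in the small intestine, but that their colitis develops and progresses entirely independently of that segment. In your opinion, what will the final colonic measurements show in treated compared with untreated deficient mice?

If the colitis is independent of the small intestine, I need some other route by which treatment could change the colon. The obvious candidate is AT-1001 acting there directly. However, it is an eight-residue peptide exposed to pancreatic and brush-border peptidases, and zonulin responsiveness is mainly a small-intestinal property. Protection would require both appreciable intact peptide reaching the colon and a responsive pathway that drives disease there. That combination seems unlikely, even at the higher dose.

Next I consider the probes, which aren't quite inert. Lactulose is fermented in the colon, sucralose may affect the microbiota, and gavage and urine collection are stressful. But every group receives these weekly. Since only a small percentage of the lactulose and sucralose is absorbed, tightening the small intestine barely changes the amount reaching the colon. The peptide itself, at a few milligrams daily at most, is also negligible as bacterial food.

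I therefore expect similar colonic myeloperoxidase and histological scores in treated and untreated deficient mice at both doses, with both measures above wild-type levels. Treatment should lower the lactulose/mannitol ratio, showing that the drug worked upstream, while sucralose excretion should remain largely elevated as colitis develops.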